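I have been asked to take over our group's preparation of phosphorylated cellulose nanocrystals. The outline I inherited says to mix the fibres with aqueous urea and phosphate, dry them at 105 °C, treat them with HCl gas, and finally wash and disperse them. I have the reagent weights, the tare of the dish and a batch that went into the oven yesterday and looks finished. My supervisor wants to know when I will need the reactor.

The word "dry" in that outline worries me. Washing comes last, so whatever survives the oven meets the acid. After one night, that probably includes most of the urea, and an unfinished cure means near-instant blackening in HCl even at ambient temperature. I could never wash it white again.

I therefore need an endpoint from the balance. I will total the starting solids, leaving out water of hydration, and subtract the urea. The net weight should end up just above that figure, since some ammonia stays behind. I will keep the oven ventilated, weigh a few times daily and carry on past the straight part of the plot, because urea's labile products take longer to go. When it is practically level, I will take the dish out, even if the top is a little brown.

Nobody knows how much residue is too much, so I will gas a crumb of the blended, air-conditioned solid first and resume heating the rest if it turns black. I will request the reactor for three days after the oven start.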